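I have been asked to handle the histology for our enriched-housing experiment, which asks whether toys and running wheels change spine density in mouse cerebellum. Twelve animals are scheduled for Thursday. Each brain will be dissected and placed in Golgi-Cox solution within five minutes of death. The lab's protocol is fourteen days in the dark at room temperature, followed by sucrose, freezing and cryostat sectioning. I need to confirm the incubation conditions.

Is there any reason to incubate on ice? That matters when brain has been frozen unfixed and then thawed, because it digests itself in warm solution before the stain can get in. Our brains go into the jar fresh, and freezing comes only after impregnation, so there is no thawed tissue to protect. Cold would slow the filling, with no established benefit for this material. I will keep the fourteen days at room temperature, treat both housing groups identically, and look at the first sections for well-filled dendrites as usual.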